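Why should a sensor fail when its reporters sit where the protein moves most? Fluorescent proteins inserted into the mobile loops of a hinged binding protein can give fewer working sensors than fusions at its barely moving ends. Their bulk probably interferes with folding or closing.

Cell biologists meet something similar. A fluorescent Golgi enzyme that normal yeast tolerates can be impossible to introduce into a trafficking mutant, probably because it further weakens cell wall synthesis. In each case, the reporter has a cost.

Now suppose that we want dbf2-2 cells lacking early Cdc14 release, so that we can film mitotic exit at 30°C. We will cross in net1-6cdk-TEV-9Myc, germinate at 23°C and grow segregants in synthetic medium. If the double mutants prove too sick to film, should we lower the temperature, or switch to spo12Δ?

Before choosing, count what we changed. We attached something to a mutated protein, and attachments can upset contacts that a weakened cell depends on. Myc is our reporter, and dbf2-2 is our fragile background. We could mistake tag-dependent sickness for a need for early release, and abandon a usable experiment.

The analogies can't predict what comes next. Although the tagged allele reportedly worsens dbf2-2, untagged net1-6cdk actually suppresses it. The mechanism is unknown, and a healthy tagged wild type wouldn't clear a tag that matters only on the mutant.

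Cooling leaves that ambiguity, and spo12Δ worsens exit mutants itself, possibly through other functions. So rebuild. Put just the six-site mutation into native NET1 scarlessly, sequence through the natural stop codon, and check that Cdc14 stays nucleolar as spindles begin elongating. Then repeat the cross.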